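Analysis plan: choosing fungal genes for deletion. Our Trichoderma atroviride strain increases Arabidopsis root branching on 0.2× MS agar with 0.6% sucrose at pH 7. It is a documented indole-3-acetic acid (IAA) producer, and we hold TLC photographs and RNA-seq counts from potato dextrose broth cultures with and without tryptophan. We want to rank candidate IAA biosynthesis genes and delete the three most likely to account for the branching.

Ranking will wait until we have checked production in the plant medium. An established producer can branch roots on dilute MS while releasing no detectable IAA in it, even with abundant tryptophan. Broth expression data could therefore nominate irrelevant genes.

We will grow the strain for 48 hours in broth and in liquid plant medium, then for 48 more in fresh medium with or without 10 mM tryptophan. Filtrates, uninoculated blanks and IAA-spiked medium will be acidified to pH 3 and extracted with ethyl acetate in darkness.

Because other metabolites co-migrate, a TLC spot will count as probable IAA only if it matches the standard's position and colour after van Urk–Salkowski staining and strengthens with tryptophan. Extract activity will be scored on DR5::GUS auxin reporter seedlings after 24 hours, against solvent and IAA controls.

If plant-medium extracts pass, we will rank genes using expression in that medium. If only broth passes, we will postpone deletions and test volatiles on divided plates, controlling for carbon dioxide. Trace or root-induced IAA would remain possible, so we would also analyse co-cultures by mass spectrometry.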